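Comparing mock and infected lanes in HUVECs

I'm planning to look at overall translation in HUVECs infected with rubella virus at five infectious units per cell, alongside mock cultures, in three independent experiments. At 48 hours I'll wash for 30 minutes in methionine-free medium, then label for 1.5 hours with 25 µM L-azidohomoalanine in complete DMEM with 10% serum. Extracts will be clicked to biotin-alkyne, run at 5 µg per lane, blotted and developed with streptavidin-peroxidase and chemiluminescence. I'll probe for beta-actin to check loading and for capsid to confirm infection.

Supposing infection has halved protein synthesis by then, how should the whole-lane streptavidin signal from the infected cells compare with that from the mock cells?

My first question is whether azidohomoalanine (AHA) labelling is sensitive enough to show a twofold fall. Ordinarily it is, provided most of the signal comes from incorporated AHA, so I need to check what each step contributes.

The methionine-free wash depletes the competing amino acid, but complete DMEM immediately restores it at about 200 µM, with a little more from serum. That is an eightfold excess over AHA, and methionyl-tRNA synthetase prefers methionine by a few hundredfold. As a rough estimate, AHA will occupy only one in a few thousand methionine positions in new protein. Only a few percent of the cell's protein is made in 1.5 hours, so a 5 µg lane will carry very little label, spread over many bands.

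The detection reagents also supply signal of their own. Streptavidin binds endogenous biotinylated carboxylases, giving bands near 75, 130 and above 220 kDa, and biotin-alkyne attaches weakly to unlabelled proteins under copper-click conditions. These backgrounds follow the amount of protein loaded, which you have equalised. Good labelling would swamp them, but with incorporation cut by a factor of hundreds or more, I expect them to rival or exceed the real signal. If background made up 80% of the mock lane, for example, halving synthesis would lower the total by only 10%. Actin and capsid blots would look fine regardless.

So I expect the infected and mock lanes to look similar, with at most a modest reduction, well short of the true 50%. I'd label in methionine-free DMEM with dialysed serum and include no-AHA and cycloheximide controls taken through the same click reaction. Once mock signal sits well above those controls and the exposure is unsaturated, the background-subtracted infected signal should be about half that of mock.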